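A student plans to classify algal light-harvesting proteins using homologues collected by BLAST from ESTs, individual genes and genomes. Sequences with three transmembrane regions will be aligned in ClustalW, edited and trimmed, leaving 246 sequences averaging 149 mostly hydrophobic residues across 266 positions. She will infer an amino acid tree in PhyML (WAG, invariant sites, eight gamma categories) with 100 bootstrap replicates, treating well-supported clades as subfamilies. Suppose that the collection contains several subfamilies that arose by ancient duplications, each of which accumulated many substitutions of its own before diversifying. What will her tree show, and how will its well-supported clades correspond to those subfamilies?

Let's start with how much signal we have. A typical sequence fills 149 of 266 columns, or about 56%, and we are estimating nearly 490 branch lengths. That cannot resolve everything, but each subfamily needs only its own stem branch resolved. If we take "many substitutions" to mean roughly 0.2 to 0.5 per site, a stem carries 30 to 75 changes. About three uncontradicted changes give 95% bootstrap support, so we have a good margin even if later substitutions obscure most of them. A short branch between successive duplications, say 0.02 per site, carries only three to begin with.

Could hydrophobic bias, combined with this particular method, manufacture clades? Membrane sites swap repeatedly among leucine, isoleucine, valine and a few others, and WAG describes that imperfectly. Those fast sites saturate, but the gamma categories reduce their influence, while slower sites retain the subfamily signatures. The bias is also shared across the family. To create a false group, convergence would have to favour particular lineages at enough sites to rival dozens of stem changes. That is unlikely, although it could easily overwhelm a three-change branch. Nucleotides would offer no better test, since synonymous positions will have saturated at this depth and algal GC content varies widely.

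We might also worry about partial ESTs. A 60-residue fragment retains roughly 12 to 30 of the stem changes, so most should still be placed correctly, with a few wandering and lowering support.

We therefore expect distinct clusters on long stems, with the major well-supported clades corresponding to the real subfamilies and likely to recur under other reasonable methods. The branching order among them will be largely unresolved, and some sequences will remain unassigned. Her plan works, provided she reads smaller supported clades within each cluster as lineages or later duplications inside that subfamily.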